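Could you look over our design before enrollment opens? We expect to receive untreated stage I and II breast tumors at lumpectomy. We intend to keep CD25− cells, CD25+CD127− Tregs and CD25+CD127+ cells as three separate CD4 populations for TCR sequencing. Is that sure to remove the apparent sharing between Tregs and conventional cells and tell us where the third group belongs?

The design is right, but it guarantees neither outcome. Substantial sharing can remain after separation. What you gain is knowing which cells carry it, since CD25+CD127+ cells can share Treg clones and raise measured overlap when counted as conventional.

Start by checking the gate. Their activated-Treg expression profile is known from advanced breast cancer, largely after chemotherapy. In untreated early tumors, FOXP3+CD127+ cells also share clones with Tregs, so stain an aliquot to confirm that your CD25+CD127+ gate captures those cells.

Include CCR8 and CTLA4 alongside FOXP3, and compare all three gates within each tumor. Two peaks suggest a mixture. A match to Tregs justifies the description "Treg-like", though it proves neither origin nor suppression, because activated conventional cells can briefly express FOXP3.

Next, calculate each patient's overlap with the third group separate, and again with it added to the conventional cells. A clear shift either way shows dependence on the gate.

Go ahead with three populations, and merge the third into the conventional group only where it matches that tumor's CD25− cells.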